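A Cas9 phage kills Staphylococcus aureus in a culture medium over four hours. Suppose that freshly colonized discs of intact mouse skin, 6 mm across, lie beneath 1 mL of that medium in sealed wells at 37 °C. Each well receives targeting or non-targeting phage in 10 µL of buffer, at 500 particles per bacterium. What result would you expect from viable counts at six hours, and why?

A small liquid dose is being used on skin to deliver something that cells take hours to express. Such treatments can fail if conditions stop supporting the cells partway through. On exposed skin, buffer evaporates in about 15 minutes, and Cas9 phage can then show no killing even at this dose, probably because dehydrated bacteria express the payload poorly. That is the reason for using hydrogel there.

This failure requires the site to lose its water. These discs are submerged in sealed wells, so the dose joins a milliliter of medium that remains throughout.

I would therefore expect fewer survivors with targeting phage, although the size of the reduction on skin cannot be predicted from liquid culture. Add the phage in buffer as planned, and subtract the targeting group's mean log₁₀ count from the non-targeting group's.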